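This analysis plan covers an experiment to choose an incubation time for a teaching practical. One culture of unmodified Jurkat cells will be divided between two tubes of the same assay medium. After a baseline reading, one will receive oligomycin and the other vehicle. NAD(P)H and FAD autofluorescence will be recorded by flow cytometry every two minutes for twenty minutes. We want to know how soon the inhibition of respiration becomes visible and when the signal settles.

A hasty report might take brighter NAD(P)H to mean more active mitochondria, which would get the sign wrong. Blocking ATP synthase slows NADH oxidation, so NAD(P)H rises and FAD/(NAD(P)H+FAD) falls.

The opposite pairing, a higher ratio with less respiration, can arise with chronic defects, as in activated mouse B cells with impaired mitochondrial DNA replication. Labs differ on that finding, so such comparisons need their direction checked. Here, one unmodified culture is followed through minutes of drug exposure, and the conventional reading applies.

We will gate live single cells, take the median of each channel at every time point and calculate the ratio. For each tube we will subtract its baseline ratio, and then subtract the vehicle change from the oligomycin change. We will plot this difference against time, with both fluorescence signals alongside.

The start of a sustained fall will be reported as the onset of visible inhibition. The practical will use the earliest time at which the curve has levelled off.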